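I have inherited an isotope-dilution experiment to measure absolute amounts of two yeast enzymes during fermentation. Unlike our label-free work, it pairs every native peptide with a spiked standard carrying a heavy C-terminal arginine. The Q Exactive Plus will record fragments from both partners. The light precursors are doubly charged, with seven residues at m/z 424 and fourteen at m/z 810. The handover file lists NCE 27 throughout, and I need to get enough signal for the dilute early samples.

My first instinct is to bracket the inherited setting. Multiplying 27 by (m/z ÷ 500) and by 0.9 gives a direct collision energy near 21 for the small peptide. But short, doubly charged peptides ending in arginine tend to respond best at 10-12 on this model. Even 17 would probably be too harsh, presumably because the backbone breaks easily and the surplus energy shatters the products.

The heavy standard will not rescue me. Both partners fragment essentially alike, so their ratio could look fine while both lose signal. It does mean I can tune on the standard and give its partner the same energy.

I will therefore begin at 10, as low as the instrument goes, and add 2 with every injection until the signal has definitely turned down. The long peptide needs a longer series, since its likely best region is 25-28. Both ranges come from a small base of experience on one machine, so I will treat them only as places to look.

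For each peptide I will draw area curves for around ten of the most intense fragments, plus their total. If the small one just slides downhill from 10, I have no reason to call the run a failure. I will write that its maximum is at the instrument limit and that a lower optimum cannot be excluded.

Should I want to explore NCE as well, that gets a separate set of injections. I cannot assume converted settings behave identically.

Then I need real yeast digest. My quantifier must be free of interference in both the light and heavy channels, even if that rules out the tallest fragment. I will choose the energy again from that ion's curve and check that the qualifiers remain strong enough for reliable ion ratios.

Last, I will run the finished method and NCE 27 three times each. I expect the short peptide to benefit, while the long one may gain nothing.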